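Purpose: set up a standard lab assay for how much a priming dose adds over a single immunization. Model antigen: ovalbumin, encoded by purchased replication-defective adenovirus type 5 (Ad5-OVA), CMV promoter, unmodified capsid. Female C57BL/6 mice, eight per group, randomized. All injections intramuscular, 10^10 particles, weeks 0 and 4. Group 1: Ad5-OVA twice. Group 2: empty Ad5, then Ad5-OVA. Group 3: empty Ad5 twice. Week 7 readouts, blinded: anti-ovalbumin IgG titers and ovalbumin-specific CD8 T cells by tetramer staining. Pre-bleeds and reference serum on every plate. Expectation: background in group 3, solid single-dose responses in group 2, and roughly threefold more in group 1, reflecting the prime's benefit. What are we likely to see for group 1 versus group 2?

Group 3 should give background, and the pre-bleeds, reference serum and blinding cover my measurement worries. What I need to trace is how much ovalbumin each group actually makes.

Group 1 meets Ad5-OVA while naive, so its first dose should work fully. But 10^10 particles should also raise neutralizing antibodies and T cells against the vector. By week 4, I expect these to restrict transduction by the same capsid, making the boost weak.

Would that bring groups 1 and 2 closer together? Only if group 2 gets a normal single dose. Its first injection is empty Ad5, which lacks ovalbumin but has the same capsid. Its only dose of Ad5-OVA therefore arrives after four weeks of developing anti-vector immunity. Since ovalbumin must be made in transduced cells, neutralization cuts the antigen dose itself. Intramuscular delivery may allow some breakthrough, but I can't count on a solid response.

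So I'm comparing one fully effective dose plus a blunted one against a blunted dose alone. Group 1 could win by a wide margin even if its second injection did nothing. Nor should waning erase that lead, because Ad5-induced antibody and CD8 responses typically persist well beyond seven weeks. Group 3 can't reveal the suppression, since it never receives ovalbumin.

I therefore expect group 1 to exceed group 2, quite possibly by much more than threefold, with group 2 weak or even near background, though reports on prior Ad5 exposure vary, and a few find higher antibody responses rather than lower. The gap may differ between IgG and tetramer readouts, but either is likely to overstate the prime's benefit over a true single immunization.

Before adopting this assay, I would give group 2 formulation buffer instead of empty Ad5 at week 0, so that its week 4 Ad5-OVA dose reaches vector-naive mice.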